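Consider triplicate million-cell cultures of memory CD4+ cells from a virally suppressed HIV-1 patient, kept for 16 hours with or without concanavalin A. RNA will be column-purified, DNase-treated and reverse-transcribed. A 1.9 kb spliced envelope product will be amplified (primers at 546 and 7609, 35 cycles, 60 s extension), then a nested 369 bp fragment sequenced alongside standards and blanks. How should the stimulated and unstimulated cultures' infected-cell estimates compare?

Let's ask what can actually give us a product. Both cultures contain proviral DNA, and nested PCR is sensitive enough that carryover could raise both estimates and narrow the gap. But our outer primers are about 7 kb apart on an intact provirus, and only splicing brings them within 1.9 kb. A 60-second extension strongly disfavours the long product. Internally deleted proviruses could be short enough, and the inner primers could find residual DNA directly, but those templates must first survive the column and DNase, and undeleted ones miss the first 35 cycles of amplification. We should therefore see little DNA signal, which a no-reverse-transcriptase aliquot would confirm.

Could 16 hours distort the comparison through proliferation or new infection? That is too short for much of either, but long enough for concanavalin A to activate cells and induce spliced viral RNA. Without stimulation, most proviruses in a suppressed patient make little or none.

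So we expect a clearly higher estimate in the stimulated cultures, as a rough guide tens of cells per million, against zero to a few without stimulation. The increase measures cells induced to make envelope RNA. Both cultures contain essentially the same number of infected cells.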